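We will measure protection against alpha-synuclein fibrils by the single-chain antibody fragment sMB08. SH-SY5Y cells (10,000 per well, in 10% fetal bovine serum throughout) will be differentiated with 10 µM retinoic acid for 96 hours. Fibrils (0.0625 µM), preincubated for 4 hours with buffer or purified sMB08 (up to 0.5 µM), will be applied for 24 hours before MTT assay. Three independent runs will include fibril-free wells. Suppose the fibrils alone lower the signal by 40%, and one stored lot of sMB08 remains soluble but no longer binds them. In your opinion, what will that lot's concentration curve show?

I picture a fibril spending four hours surrounded by up to an eightfold excess of fragment. Nothing binds, so it enters the well with its surfaces exposed, just as it would from buffer. Over the next minutes and hours it contacts the differentiated cells, some material is taken up, and by 24 hours the cells reduce less MTT. The fibril-only wells show that this injury is present at readout.

Could the extra protein itself help the cells or coat the fibrils? At roughly 27 kDa, 0.5 µM fragment is about 14 µg/mL, while 10% serum already supplies roughly 3 to 4 mg/mL. A cell therefore experiences less than a 0.5% increase in protein, and any weakly adsorbed fragment faces overwhelming competition from serum. I can't see that reversing a 40% loss. Since the lot stays soluble, I also have little reason to expect precipitates that carry fibrils away or stress the cells.

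I expect an essentially flat curve at about 60% of the fibril-free signal, matching fibrils plus buffer, with no meaningful protection up to 0.5 µM.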